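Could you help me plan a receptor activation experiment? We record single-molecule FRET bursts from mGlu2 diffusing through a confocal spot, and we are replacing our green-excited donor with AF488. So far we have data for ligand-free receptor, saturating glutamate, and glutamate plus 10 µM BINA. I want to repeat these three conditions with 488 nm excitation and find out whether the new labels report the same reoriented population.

Plan on one change, which is to lower BINA to 1 µM. The compound vastly outnumbers your receptor, and under blue excitation its background can hide single molecules. Provided glutamate stays saturating, the smaller dose should give complete reorientation and recognizable bursts. Make the stock tenfold weaker so that the solvent fraction matches your earlier samples.

This is a working value from a single instrument. Before collecting the series, measure buffer with and without BINA at 488 nm, and check with your old donor that 1 and 10 µM reorient equal fractions.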